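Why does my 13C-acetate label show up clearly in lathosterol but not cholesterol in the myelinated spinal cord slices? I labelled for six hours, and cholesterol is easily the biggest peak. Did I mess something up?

Probably not. Myelin holds a huge, slowly renewed pool of cholesterol, so six hours of synthesis barely lifts its enrichment above natural 13C background. Lathosterol is a small pool that turns over quickly, and its labelling shows that your acetate got in and sterol synthesis is running.

For the next attempt, I'd work in this order:

1. Check for detector saturation, which distorts isotope ratios. Dilute an existing extract tenfold, and use the diluted run if the ratios change.
2. Look for a faint signal using selected ion monitoring against unlabelled slices. Natural abundance swamps M+1 and M+2, so check the heavier isotopologues that are labelled in lathosterol.
3. Label for longer if the slices stay healthy. Try 24, 72 and 168 hours, renewing the tracer at each feed. Cholesterol enrichment should creep up while lathosterol levels off.
4. If it stays flat, try 14C-acetate, whose negligible background lets you detect synthesis even in a large pool. Separate cholesterol from its precursors by HPLC before counting.
5. Consider slow conversion if cholesterol still shows little label, particularly if you added drugs. Accumulation of lathosterol or 7-dehydrocholesterol relative to untreated slices would suggest a downstream block.

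If your slices only last hours, use lathosterol labelling and pool size to compare synthesis between conditions, with desmosterol alongside to cover the other branch of the pathway. It also helps to add an internal standard such as epicoprostanol and calculate the amount of labelled cholesterol, since a tiny percentage of that pool can be substantial. That only works if enrichment clearly exceeds the scatter among unlabelled slices. Otherwise, report it as below detection and give an upper bound.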